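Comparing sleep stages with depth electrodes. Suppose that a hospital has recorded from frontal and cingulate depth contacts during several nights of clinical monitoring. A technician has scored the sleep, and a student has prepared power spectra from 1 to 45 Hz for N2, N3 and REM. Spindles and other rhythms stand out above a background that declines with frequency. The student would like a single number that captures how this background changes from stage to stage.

The most useful number is the knee frequency, where the log-log spectrum turns from a plateau into a decline. Fit log10 P(f) = b − log10(k + f^χ), with additional peaks for the rhythms. Here b is the offset, χ is the exponent, and the knee lies at k^(1/χ).

Beginners often choose χ, knowing that straight lines are steepest in N3 over a broad band and often in REM over 30–45 Hz. Yet χ inherits neither ranking and is almost constant across N2, N3 and REM. Deep sleep chiefly lowers the knee, which tilts a broadband line by bringing more of the decline into view.

Plan the sample size around the knee, and test χ against an equivalence margin chosen beforehand. Refit with k = 0 and compare the models by the Bayesian information criterion, because false peaks can give either an excellent R². Flag out-of-range knees, check the slope below the knee, and report both exponents alongside it.

This pattern has only exploratory support, so confirm it in your own spectra. It does not extend to scalp EEG.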